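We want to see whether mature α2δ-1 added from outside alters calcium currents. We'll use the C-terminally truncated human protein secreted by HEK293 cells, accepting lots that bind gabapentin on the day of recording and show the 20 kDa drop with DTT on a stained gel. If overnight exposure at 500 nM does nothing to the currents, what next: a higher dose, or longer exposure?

Most people would blame misfolded protein, but your gabapentin check makes that unlikely. Look instead at how you're certifying its molecular form, which is by a change in gel behaviour. A protein can run differently after treatment with its backbone unbroken, so a criterion like that can admit the very form it's meant to exclude. You might end up reporting that mature α2δ-1 has no effect after applying mainly precursor.

This soluble construct can be mostly uncleaved and still give your 20 kDa drop, for reasons nobody has established. Uncleaved protein also binds gabapentin, yet may not regulate channels as the mature subunit does.

Before changing the exposure, blot the lot with a δ-specific antibody and see whether the reduced main band still reacts. Then compare desalted samples by MALDI-TOF, with and without 10 mM DTT overnight at 4 °C. Processing predicts a loss of about 11 kDa plus glycans. If the main species keeps both δ and its mass, report your result as applying to mostly uncleaved protein, and obtain demonstrably cleaved material before testing the mature form.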